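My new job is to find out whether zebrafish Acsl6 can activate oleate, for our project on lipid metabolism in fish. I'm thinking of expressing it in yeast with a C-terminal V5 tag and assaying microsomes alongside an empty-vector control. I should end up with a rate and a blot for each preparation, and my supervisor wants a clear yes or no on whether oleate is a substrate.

A hurried "no" could describe my fusion and miss what the fish enzyme can do. Human ACSL6 isoform 2 in E. coli membranes is about ten times less active with a C-terminal S-tag than with N-terminal hexahistidine, enough to look inactive. Results differ between labs, and it's unsettled whether position or tag identity matters. For V5 on a fish protein in yeast, I need to test it.

My default will be full-length protein, tagged at the N-terminus, with nothing after its last native residue. I'll also make C-tagged and untagged versions in that vector and express each alone. Using three independent microsome preparations, I'll measure initial rates at 5 μM and saturating oleate. Then I'll subtract empty-vector rates and divide by enzyme amount, using one anti-ACSL antibody that recognizes the fish protein.

If even the untagged version stays at background, I'll report only that I detected no activity under these conditions. If it is clearly active, my answer is yes, and I'll continue with whichever tagged form matches it, or with untagged enzyme if neither does.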